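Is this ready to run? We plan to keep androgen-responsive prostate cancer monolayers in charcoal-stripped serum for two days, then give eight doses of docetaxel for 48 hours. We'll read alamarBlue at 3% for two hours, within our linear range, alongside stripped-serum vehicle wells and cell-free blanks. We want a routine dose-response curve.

Best answer: You are estimating cell number from chemistry that the treated cells must perform. That misleads whenever a drug changes how much of the chemistry each cell does. In cultures like yours, abiraterone acetate and enzalutamide appear to do just that, raising fluorescence while DNA stays level or slips.

Your only drug, however, is docetaxel. With it, fluorescence and DNA fall together in such cells in complete serum, so the dye is likely to remain a useful proxy for their number.

Run it, confirming once against DNA that the agreement holds at 48 hours in stripped serum. Subtract the blanks, express each dose as a fraction of the stripped-serum vehicle, and fit your curve in the ordinary way.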